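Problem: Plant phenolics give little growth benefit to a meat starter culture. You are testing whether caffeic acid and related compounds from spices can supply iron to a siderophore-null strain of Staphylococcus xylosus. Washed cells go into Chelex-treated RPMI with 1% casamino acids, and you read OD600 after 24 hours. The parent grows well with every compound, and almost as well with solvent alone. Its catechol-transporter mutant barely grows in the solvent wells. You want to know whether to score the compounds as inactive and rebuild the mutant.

Scoring these compounds as inactive could discard real iron sources, and rebuilding the mutant could replace a perfectly good strain. Commercial casamino acids can contain catechol-like compounds that deliver iron through catechol transporters. Your solvent wells may therefore already hold a carrier that feeds the parent, leaving little room for improvement, while the mutant starves. Chelex removes metals and cannot be trusted to remove organic ligands.

1. Grow both washed strains without test compound in RPMI with and without casamino acids, each with and without about 20 µM FeCl₃.
2. Suspect a hidden carrier if the supplement favors the parent and iron closes the gap. Confirm by complementing the transporter. If the gap persists with iron, look for another defect.
3. Move to unsupplemented RPMI if you can. If yield is inadequate even with iron, add filter-sterilized purified amino acids, covering any auxotrophies, at the lowest concentration giving good iron-replete growth. This substitution is a precaution, so validate it by repeating step 1 with the new mixture.
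4. If you must keep casamino acids, reserve one lot and titrate an iron-withholding agent until the parent stops growing unaided but a known catechol still rescues it. Start with 0.05–0.2% heat-inactivated horse serum and use 50–200 µM norepinephrine for rescue. Titrate again for each organism and lot.
5. Resume screening when both strains grow poorly without ligand, both grow with excess iron, and the known catechol rescues only the parent.
6. For each strain, calculate gain as blank-corrected OD with compound minus blank-corrected OD without it. Credit the transporter when the gain shrinks in the mutant and returns with complementation.

Evidence for this effect is limited to a few staphylococci, and the carrier's identity, concentration and prevalence among suppliers are unsettled, so let steps 1 and 2 decide your case. Keep the medium near neutral, because acidity can allow ferrous iron uptake to bypass the transporter.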